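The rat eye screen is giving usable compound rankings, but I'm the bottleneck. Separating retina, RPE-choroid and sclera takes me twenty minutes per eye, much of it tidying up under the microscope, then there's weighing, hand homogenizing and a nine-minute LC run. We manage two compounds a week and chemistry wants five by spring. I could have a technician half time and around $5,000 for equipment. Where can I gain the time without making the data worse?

I'd gain most of the time by dropping the choroid from sclera separation. Lift the retina out cleanly and process the remaining eyecup whole, with only a quick trim of muscle and fat. Keep your care for the retina, since in pigmented rats a little RPE carryover can swamp its drug content. If RPE-choroid is your target, scrape it off and discard the sclera untidied instead.

- Spend the money on a small bead homogenizer, used if necessary. Start with ceramic beads and two 30-second cycles, cooling between them. Eyecups may need snipping and steel beads.
- Give the technician tube preweighing, homogenizing and extraction. Keep dissection yourself, because changing operator can shift the results.
- Drop tissue straight into those tubes, then have them reweighed and frozen in batches.
- Leave the LC method alone, as 80 injections fit into a 12-hour night.

If your tidying is mostly picking pigment off fresh retina, try having the technician fix whole eyes in 10% neutral buffered formalin for 90 minutes at room temperature, so the layers part more cleanly. Drug can leach or react, so each compound needs a recovery check against fresh fellow eyes, which may cancel the saving.

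At eight minutes per eye, five compounds would take the same dissection time as two do now. If you fall short, check whether your existing rankings hold with just two time points or one eye per rat, and save the full design for finalists.

Before switching, rerun a high, middle and low compound, using the old method on one eye and the new on its equally dosed fellow. Adopt it if rank order and scatter hold.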